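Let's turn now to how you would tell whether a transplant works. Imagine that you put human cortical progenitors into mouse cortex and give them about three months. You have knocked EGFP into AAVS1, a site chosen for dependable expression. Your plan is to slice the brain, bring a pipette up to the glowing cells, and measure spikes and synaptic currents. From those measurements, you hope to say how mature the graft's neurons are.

Think about which cells get a chance to be measured. In these grafts, some human neurons have little or no EGFP, even with that knock-in. Follow the glow and you miss them. Our evidence is people looking at stained tissue without counting, so I can't give you a percentage, but you should plan for it every time you do this experiment.

Does that make the graft look too immature? It could, if differentiation silences the transgene and hides the best-connected neurons. But expression might be patchy before grafting, or fade regardless of maturity, and then your green sample could be representative. That question is unsettled. We do know that some green neurons fire and receive input, so growing up doesn't always turn the light off.

Happily, you do the same things either way. First, find graft neurons without relying on EGFP. Take fixed sections, 18 µm thick, and block them with 10% goat serum, 0.5% BSA and 0.3% Triton. Add two primaries overnight at 4 °C. STEM121 tells you a cell is human. MAP2 tells you it's a neuron, though it won't tell you the neuron works. Next day, give the secondaries 1 hour at room temperature, and keep them out of the green channel. Find your double-positive cells, then look for the ones with weak or missing EGFP.

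Second, at the rig, fill every cell you record with Alexa Fluor 594. Afterward, fix the slice, find the filled cell and confirm with STEM121 that it's human.

Now here's the part that matters most. Suppose every filled cell passes. Have you sampled the whole graft? No, you've only verified the cells you chose, and a stain that needs fixed tissue can't help you choose others. So when you write up those firing and synaptic input rates, begin the sentence with "Among EGFP-positive neurons."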